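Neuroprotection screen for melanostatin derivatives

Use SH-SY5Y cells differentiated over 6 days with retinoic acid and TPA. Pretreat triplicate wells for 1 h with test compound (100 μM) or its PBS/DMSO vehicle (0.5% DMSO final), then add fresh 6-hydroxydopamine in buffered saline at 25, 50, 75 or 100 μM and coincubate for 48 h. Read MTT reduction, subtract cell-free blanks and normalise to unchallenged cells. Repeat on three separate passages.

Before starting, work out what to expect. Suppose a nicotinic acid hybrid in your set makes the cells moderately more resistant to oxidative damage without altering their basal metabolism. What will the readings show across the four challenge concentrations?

The comparison that matters is hybrid against vehicle at the same 6-hydroxydopamine concentration, so consider what else might fail to cancel between those wells. DMSO at 0.5% is about 70 mM and can scavenge hydroxyl radicals, but both arms contain it. To hide protection it would have to suppress most of the injury, which is unlikely because peroxide and quinone damage continue. Any small vehicle effect relative to the unchallenged reference would rescale both arms together.

The blanks also deserve a thought, since fresh 6-hydroxydopamine can reduce MTT directly and its oxidation products are coloured. However, it oxidises in medium within minutes to hours, leaving little reducing activity at 48 hours. Residual colour should be small beside the cellular signal and similar in both arms. The hybrid could otherwise mislead by raising MTT reduction per cell, but your premise of unchanged basal metabolism makes unchallenged cells a fair reference.

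Expect the vehicle readings to fall progressively from 25 to 100 μM, and the hybrid readings to fall too, but along a curve shifted moderately towards higher concentrations. Hybrid wells should read above their matched vehicle wells wherever there is appreciable, survivable injury, while generally staying below 100%. The gap will be largest where the challenge removes roughly half the signal, probably at the middle concentrations, although your cells' sensitivity sets the position. It will be small at 25 μM if little damage occurs there, and will narrow at 100 μM if that dose overwhelms the cells.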